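When does a higher score mean more of what it's named for? I've been reading about visual search, where people learn to disregard a frequent distractor location. The most distractible have the most to suppress, which flatters their learning scores.

Similarly, disease genes look unusually connected beside random genes, partly because they cluster in biological functions with unusual connections. Controls of matching function usually shrink the contrast. Both comparisons let an accompanying trait into the result.

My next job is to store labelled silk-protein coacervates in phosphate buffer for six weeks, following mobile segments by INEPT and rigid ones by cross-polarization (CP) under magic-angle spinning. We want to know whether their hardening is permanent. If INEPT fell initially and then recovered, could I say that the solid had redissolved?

I'd be comparing ages that may differ in more than amount, and anything that boosts the readout would be booked as extra material. My counterpart to distractibility and gene function is tumbling rate, since quicker chains give stronger INEPT. I might announce a reversal with all the solid still there.

Disordered-protein droplets can form solid within hours, yet show growing, sharpening INEPT even after CP flattens, probably through quicker tumbling. Reports conflict, and for silk I can only suspect it.

So recovery wouldn't suffice. I can't pick speed-matched molecules, but I can measure proton and carbon transverse relaxation at each age and correct the areas. I'll plot CP independently from packing onward, and see whether it falls as corrected INEPT rises.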